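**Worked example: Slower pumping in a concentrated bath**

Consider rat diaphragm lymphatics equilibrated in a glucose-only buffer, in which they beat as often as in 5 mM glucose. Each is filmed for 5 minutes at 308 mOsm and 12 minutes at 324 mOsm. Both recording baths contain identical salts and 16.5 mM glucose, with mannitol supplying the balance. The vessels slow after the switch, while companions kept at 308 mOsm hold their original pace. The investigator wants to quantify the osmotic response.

Divide each vessel's frequency in every minute by its own baseline, and compare the result with the companion vessels at the same time. Percentage change is 100 × (test frequency ÷ baseline frequency − 1). Subtract the mean control change, plot the time course, and summarize the plateau, which usually arrives after 8–10 minutes.

This ordinary analysis misleads when the added solute depresses contractions in its own right. Sorbitol does so in rat diaphragm, where replacing glucose with it can roughly halve frequency at constant osmolarity. Dose and osmolarity then rise together, and normalization cannot distinguish them.

Here, however, the solute is mannitol, which preserves frequency alongside 16.5 mM glucose for about 20 minutes. Exposure totals only 17 minutes because equilibration took place without it. The match with 5 mM glucose also shows that the starting rate was not suppressed.

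The investigator can therefore report the slowing as an acute hyperosmotic response, with no redesign or further correction. The conclusion applies to this tissue, dose and exposure time.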